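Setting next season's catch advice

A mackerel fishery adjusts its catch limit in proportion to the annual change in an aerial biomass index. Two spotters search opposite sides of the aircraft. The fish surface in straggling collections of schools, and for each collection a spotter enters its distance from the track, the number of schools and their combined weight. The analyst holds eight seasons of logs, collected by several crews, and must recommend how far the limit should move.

The advice depends first on whether distance really hides fish. Crews may enter a collection beneath the aircraft as several sightings and a remote one as just one. A detection function reads this as missed fish, even with a size covariate. A spurious detection probability of 0.8 adds 25% to the index, and if that error varies between seasons, it moves the catch limit.

Begin by plotting total schools and total biomass in equal-width distance bands, pooled and by season. Regrouping preserves both totals. Bootstrap transects to see whether noise or a few huge collections could conceal a decline.

Where totals are level, use a strip transect: D = ΣB/(2wL), with w the outer edge of the level range, ΣB the biomass inside it and L the length searched. Confirm that narrower strips agree. If totals fall, narrow the strip or model detection, preferably for individual schools.

Standardize for spotters and weather, then apply the harvest rule to the ratio of successive indices, carrying their uncertainty through. The index remains relative, since level totals reveal nothing about submerged fish.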